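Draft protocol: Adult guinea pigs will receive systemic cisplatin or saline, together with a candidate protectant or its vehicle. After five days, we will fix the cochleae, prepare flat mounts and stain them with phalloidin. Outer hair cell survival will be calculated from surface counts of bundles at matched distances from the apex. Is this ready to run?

Comments: The solvent might affect survival, but the vehicle groups cover that.

The weaker point is that a structure on a cell is taken as evidence of the cell after days of damage. Such evidence can persist where its owner is absent. Natural killer cells, for example, take up a T cell surface protein during contact, so that a cytometer reports T cells that aren't there.

Here a bundle could be reporting a vanished body. Cisplatin decapitates hair cells in neonatal mouse explants, so survival is overstated unless bodies are checked, although bundles alone can serve for gentamicin. This isn't established for adult animals, and cells surviving without bundles could push the error the other way. Before running the study, settle it as follows.

1. Stain pilot cochleae from every group with both phalloidin and a myosin VIIa antibody.
2. Image from the bundles through the bodies, and read the planes individually.
3. Tally complete cells, bundles lacking bodies and bodies lacking bundles.
4. Count only complete cells as intact survivors, and retain the double stain if either other category is appreciable.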